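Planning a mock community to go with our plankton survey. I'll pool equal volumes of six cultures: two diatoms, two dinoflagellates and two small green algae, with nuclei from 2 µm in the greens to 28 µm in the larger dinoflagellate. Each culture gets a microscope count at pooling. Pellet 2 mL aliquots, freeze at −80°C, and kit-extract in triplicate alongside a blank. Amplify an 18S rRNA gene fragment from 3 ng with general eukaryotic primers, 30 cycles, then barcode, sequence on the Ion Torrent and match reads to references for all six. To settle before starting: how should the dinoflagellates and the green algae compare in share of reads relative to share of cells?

Let's follow one cell of each kind from flask to sequencer. At the microscope, each counts as one. But a 28 µm nucleus is fourteen times as wide as a 2 µm nucleus, giving it roughly 2,700 times the volume. That isn't a direct measure of 18S copies, but larger eukaryotic genomes generally carry more ribosomal repeats. Roughly, our small green carries a few to a few hundred copies, while our large dinoflagellate carries thousands to hundreds of thousands. A severalfold difference would already separate read shares from cell shares, and we expect orders of magnitude.

Next our cells wait in the pool, get spun and freeze. Those minutes may stress them and change their RNA, but they barely change their gene counts. Could we lose DNA selectively, though? A fragile dinoflagellate might burst and leak into the supernatant, while a tiny green might stay suspended or survive lysis inside its tough wall. To cancel the copy advantage, we would have to lose around 99% or more of the dinoflagellate DNA while keeping the greens'. That is unlikely with prompt pelleting, and poor recovery of the greens would only widen the gap.

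Now we are a gene copy in the PCR tube, and the polymerase has no idea how many cells we came from. Taking 3 ng fixes the total while preserving the imbalance. Primer preferences and the late plateau might shift ratios severalfold, which is too little to undo it.

So we should expect the dinoflagellates, especially the larger, to take a much greater share of reads than of cells, and the greens a much smaller share, with diatoms probably between. Reads per cell could differ by roughly a hundredfold to a thousandfold or more, so the greens may barely appear. We should calculate cell shares from our counts, since equal volumes don't mean equal cells. To test amplification bias separately, we should measure 18S copies per cell in each culture by qPCR or digital PCR and compare reads against the resulting copy shares.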